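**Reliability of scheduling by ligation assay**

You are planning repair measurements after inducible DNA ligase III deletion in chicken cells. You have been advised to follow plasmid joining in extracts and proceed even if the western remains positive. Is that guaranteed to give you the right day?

No, but it is the right default. In these cells, extract joining collapses by days 2 to 3, the band lingers, and apoptosis follows around day 4. Because laboratories report differing results, test day 0, 2 and 3 extracts for both band intensity and joining of linear plasmid, including diluted starting extract and a purified ligase add-back. A parallel decline would mean your blot is adequate. Expect instead that joining falls first and added ligase restores it. On seeing that, measure repair between days 3 and 3.5.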